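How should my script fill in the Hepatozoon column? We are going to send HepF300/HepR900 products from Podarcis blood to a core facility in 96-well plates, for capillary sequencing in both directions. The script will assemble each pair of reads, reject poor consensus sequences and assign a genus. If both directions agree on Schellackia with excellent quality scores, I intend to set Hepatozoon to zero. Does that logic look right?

Have the script output "eimeriorinid present, Hepatozoon undetermined" for every Schellackia or Lankesterella call, and queue those extracts for melt-curve qPCR. Co-infected Podarcis can yield a clean eimeriorinid trace, though only a few cases are documented. Both directions read the same PCR product, so their agreement cannot justify a zero. Retest with JM4_F/JM5_R, putting a blank and a Hepatozoon standard on each plate. Once those pass, set the column to "positive" for wells with the standard's melt peak, around 81°C, and to "not detected" for wells without it, even if they amplified.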